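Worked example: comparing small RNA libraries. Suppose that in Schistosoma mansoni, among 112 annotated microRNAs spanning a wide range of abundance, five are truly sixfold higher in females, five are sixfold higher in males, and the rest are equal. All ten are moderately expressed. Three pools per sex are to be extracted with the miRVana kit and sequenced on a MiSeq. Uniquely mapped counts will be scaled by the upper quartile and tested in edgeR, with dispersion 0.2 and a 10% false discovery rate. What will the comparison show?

Upper-quartile scaling divides each library by the count at its 75th percentile, here roughly that of the 28th most abundant microRNA. edgeR then asks whether the scaled counts differ between sexes by more than replicate variation would explain.

Could this choice of scaling shift every ratio enough to create or hide a sex bias? That would require the upper quartile itself to differ substantially between sexes for biological reasons. Here, 102 of 112 microRNAs are unchanged, and the other ten are split evenly in direction. Even if a few cross the quartile, they move it by only a few ranks, with similar effects in both sexes. Any remaining offset will be small beside a sixfold difference, and another sensible method, such as TMM, should give much the same list.

A dispersion of 0.2 corresponds to about 45% variation between pools. With three pools per sex and moderate counts, the standard error of a log2 ratio is roughly 0.55. A sixfold difference is 2.6 on that scale, or nearly five standard errors, comfortably beyond the roughly 2.6 standard errors needed at this false discovery rate.

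The comparison should therefore recover all or nearly all ten microRNAs, five female-biased and five male-biased, with individual estimates mostly between about threefold and twelvefold. The others will scatter around equal expression, with perhaps one false positive joining the list.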